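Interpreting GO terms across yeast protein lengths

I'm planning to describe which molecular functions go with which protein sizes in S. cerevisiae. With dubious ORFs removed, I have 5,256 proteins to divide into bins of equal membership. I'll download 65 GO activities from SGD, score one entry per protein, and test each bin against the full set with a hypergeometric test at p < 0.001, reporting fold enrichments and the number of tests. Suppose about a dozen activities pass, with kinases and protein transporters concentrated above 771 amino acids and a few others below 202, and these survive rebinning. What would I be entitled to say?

Let's picture what the protein has to do. A kinase needs a catalytic domain of roughly 250 to 300 residues, often with regulatory and docking regions attached. A nuclear transport receptor needs a long scaffold to hold cargo, whereas a small redox carrier manages with one compact fold. Since we read length from sequence, no handling step can change it.

We might worry that duplicates inherit both length and function, letting one ancestor vote repeatedly. For a small category resting on two or three pairs, that could decide significance. It is much less likely to erase the pattern in a large, diverse group such as kinases, and those duplicates are real members of the proteome we are describing. Collapsing families would matter if we claimed independent evolutionary origins.

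We can also size up chance. With, say, five bins, we run 325 tests and expect roughly 0.3 false positives at most, far short of a dozen. Surviving rebinning argues against lucky boundaries.

So we can say that annotated molecular functions are unevenly distributed across yeast protein lengths, with kinases and protein transporters overrepresented above 771 residues and the other named activities below 202, by the reported folds. That description stands, although it does not establish that selection for those functions caused the sizes.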